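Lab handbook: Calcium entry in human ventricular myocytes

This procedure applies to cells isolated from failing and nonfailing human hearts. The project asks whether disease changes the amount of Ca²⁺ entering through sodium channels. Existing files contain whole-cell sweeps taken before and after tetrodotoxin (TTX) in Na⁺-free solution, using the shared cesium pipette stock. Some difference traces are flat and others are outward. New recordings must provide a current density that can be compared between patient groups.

1. **Replace the cesium stock with an N-methyl-D-glucamine (NMDG) solution.** Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Cs⁺ and K⁺ can exit through Na⁺ channels, and TTX blocks that exit along with Ca²⁺ entry. Subtraction thus leaves a net current that may be flat or outward despite real influx. NMDG⁺ does not permeate, so it removes the opposing flow.

2. **Adjust to pH 7.3 with HCl.** The base takes almost one mole of acid per mole. Use Tris base if you overshoot, since CsOH, KOH and NaOH would restore permeant ions. Avoid sodium ATP for the same reason.

3. **Keep permeant monovalent cations out of the bath.** Combine 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, and adjust to pH 7.4 with HCl. Measure osmolality and keep the pipette slightly below the bath to limit swelling.

4. **Let the cell dialyze, then record from −100 mV.** Test −90 through −25 mV at 5 mV intervals. Stopping there limits L-type contamination.

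5. **Repeat with 10 µM TTX or more.** Calculate density as (control − TTX)/capacitance, which allows for enlarged cells in failing hearts.

6. **Examine every cell before pooling.** Averaging hides opposing currents. If a difference current is outward or reverses at a negative voltage, suspect leftover permeant cations or drift, extend dialysis and check stability.

7. **Confirm the current's identity.** Holding at −50 mV should abolish it, whereas 100 µM Ni²⁺ and 1 µM verapamil should spare it. These drugs help exclude T-type and L-type channels.

8. **Compare complete current–voltage curves using the same solutions throughout.** Unequal amplitudes alone do not establish different channel composition.

Evidence for unmasking is limited to a little mouse work at room temperature. Masking in human myocytes is plausible but unconfirmed, so check by recording cells from one isolation with each pipette solution. Do not score the old files as showing no Ca²⁺ current.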